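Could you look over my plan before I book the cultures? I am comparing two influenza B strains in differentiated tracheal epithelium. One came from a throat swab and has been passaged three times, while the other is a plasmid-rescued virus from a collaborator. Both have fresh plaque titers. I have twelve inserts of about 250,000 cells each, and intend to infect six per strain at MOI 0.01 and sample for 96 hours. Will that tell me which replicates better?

Stocks matched by plaque titer can contain unequal numbers of defective interfering particles, enough to handicap a passaged isolate even at 0.01. Split your inserts between MOIs of 0.001 and 0.1 instead, giving 250 or 25,000 PFU to three inserts per strain. Make 0.001 primary, raising it threefold for both strains if any insert stays uninfected. A gap at both doses before the plateau supports a strain difference. A deficit only at 0.1 probably reflects the stock, so retest with an independent preparation. Evidence for 0.001 is limited, and the safe dose varies between stocks.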